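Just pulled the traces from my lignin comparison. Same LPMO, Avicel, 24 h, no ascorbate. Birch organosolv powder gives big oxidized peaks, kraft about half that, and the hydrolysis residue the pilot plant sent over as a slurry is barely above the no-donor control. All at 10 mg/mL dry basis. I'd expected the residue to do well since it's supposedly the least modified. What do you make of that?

Being the least modified is probably why it did poorly. Organosolv and kraft pulping cleave ether bonds, creating free phenolic groups and small, soluble fragments that reduce the LPMO and help generate the H2O2 it uses. Native-like lignin has fewer of both. The residue may also contain plenty of carbohydrate and ash, so check its Klason lignin content.

The long, warm hydrolysis and any washing may also have depleted its soluble phenolics. That may not hold for every lignin, so check whether your organosolv powder weakens after a day in buffer at 50 °C and a wash.

Rule out carryover in the slurry too. Leftover cellulases and beta-glucosidase can trim your oxidized ladder to short products, hiding real activity, so look for extra glucose and gluconic or cellobionic acid in your traces. The liquor could also shift the pH or inhibit the LPMO.

Next, compare untreated slurry, its liquor alone, residue washed three times in buffer, and residue boiled for 15 minutes and then washed. Match the pH, and run each with and without 1 mM ascorbate, alongside ascorbate without lignin and blanks without LPMO. Judge recovery in the ascorbate tubes, since washing can also remove the soluble donors. Recovery after washing points to soluble inhibitors, while recovery only after boiling points to bound enzymes. If all four work only with ascorbate, it's a weak donor as supplied, and I'd try two or three times the loading, unwashed. If even boiled, washed residue suppresses the ascorbate reaction, suspect LPMO adsorption and try blocking with 1 mg/mL BSA.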